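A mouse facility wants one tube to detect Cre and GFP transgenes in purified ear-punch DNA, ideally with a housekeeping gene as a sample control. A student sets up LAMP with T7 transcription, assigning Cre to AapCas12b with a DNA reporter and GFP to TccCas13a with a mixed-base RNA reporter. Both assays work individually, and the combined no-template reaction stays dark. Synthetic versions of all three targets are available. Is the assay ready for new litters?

**1. What must the student test first, and why?**

She must run the whole mixture with abundant Cre target alone and watch the RNA channel. Activated AapCas12b can cut mixed-base RNA, though it spares poly(U), so Cre-only mice could be scored as GFP-positive. No-template reactions miss this because Cas12b is inactive. Findings differ between labs for unknown reasons, which makes her own check essential.

She should also test every activated enzyme against every reporter at the working temperature, each beside a no-target reaction. For Cas12b, she uses about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. If there is no crosstalk, TccCas13a can keep reporting GFP.

**2. What changes if Cre alone lights the RNA channel?**

She uses AapCas12b with poly(T) for Cre and HheCas13a with poly(U) for GFP. HheCas13a sometimes gives no usable one-pot signal, so she screens primers and guides and verifies it before committing. Substituting BrCas12b would not help, since it also cuts RNA.

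TccCas13a and the mixed-base reporter are restricted to the housekeeping control. Cre will light that channel too, so Cre itself must count as evidence of a valid sample. No signal anywhere means an invalid test. TccCas13a also cuts poly(U) somewhat, and lowering the poly(U) concentration reduces that leak.

**3. How does she run and validate the final assay?**

She starts at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and 2 µM mixed-base reporter. She runs no target, each target alone and every combination. For each channel, she subtracts the no-target background and divides by the highest corrected signal.

Above all, abundant Cre alone must leave the GFP channel at baseline. If a stray signal there requires activated Cas12b and persists without Cas13a, she changes the reporter. Evidence for this three-channel design is limited, so other temperatures, buffers or Cas12 enzymes require a fresh reporter screen. Crude lysates and trace targets amid excess Cre need separate validation.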